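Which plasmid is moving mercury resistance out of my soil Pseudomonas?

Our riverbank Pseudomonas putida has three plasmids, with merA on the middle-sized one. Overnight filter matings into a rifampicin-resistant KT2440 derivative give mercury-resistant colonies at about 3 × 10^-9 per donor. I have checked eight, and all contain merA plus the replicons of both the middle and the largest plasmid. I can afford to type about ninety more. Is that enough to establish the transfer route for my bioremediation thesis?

Best answer:

The usual move is to pick ninety more from the same cross, but that only tells you more precisely what KT2440 yields. With transfer this rare, you may be selecting rearrangements, and the recipient can determine which ones turn up. A route can look exclusive in one strain and be a minority in another, even at similar transfer frequencies. Matching species or recA status is no protection.

The evidence comes from enteric bacteria, is narrow, and is mixed across labs, so use your ninety colonies to check whether it applies to your donor.

1. **Use three recipients.** Keep KT2440 and add two counterselectable, mercury-sensitive laboratory strains of different lineages. Grow four independent donor cultures and mate each with all three in parallel. This change matters most.

2. **Type about thirty colonies per recipient.** Spread them across matings and score merA and every replicon. A 95% chance of seeing a class of proportion p takes ln(0.05)/ln(1−p) independent colonies, or 29 for a 10% class, within that recipient only. Report each strain separately, and add another if they differ.

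3. **Examine the molecules.** Compare digests or long reads with the donor's. Your two replicons indicate fusion only if they share a molecule. A slightly larger plasmid that has acquired merA suggests transposition. A lone replicon could still have had help crossing.

4. **Mate the products again.** Transform each type into the same plasmid-free host, then cross it with a common recipient and its original recipient. A huge increase suggests a rare rearrangement followed by easy conjugation, whereas no transfer suggests a missing helper. Your first frequency divided by the conjugative plasmid's own frequency roughly estimates the rearrangement frequency.

5. **Test the helper.** Try the original merA plasmid alone, with the suspected helper, and with a transfer-defective version. Transfer only with the intact helper demonstrates dependence. Give detection limits for empty plates.

Don't present the recovered proportions as rates in soil.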